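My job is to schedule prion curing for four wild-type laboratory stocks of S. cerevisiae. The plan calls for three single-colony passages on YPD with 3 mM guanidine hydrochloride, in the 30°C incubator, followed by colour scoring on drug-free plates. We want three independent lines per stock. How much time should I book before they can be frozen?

Any timetable assumes that the inhibitor leaves the rest of the cell working, because a second action could change the outcome too. Capsaicin, used to silence sensory nerves, also suppresses a dilating signal from blood vessel linings, making the nerves seem more important than they are. My equivalent would be guanidine holding back division while it inhibits Hsp104, so that every passage overruns.

It does that around 22°C, where 3 mM can keep even wild type from forming colonies. But all my passages are at 30°C on rich medium, where this dose barely affects growth. I'll keep the standard recipe, allow two to three days per passage, and book about two weeks including scoring.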